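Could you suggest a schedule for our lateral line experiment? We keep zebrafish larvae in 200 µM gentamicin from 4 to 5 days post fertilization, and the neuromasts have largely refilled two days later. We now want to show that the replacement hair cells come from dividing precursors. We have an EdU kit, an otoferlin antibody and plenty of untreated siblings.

Add 500 µM EdU with the gentamicin for all 24 hours, giving siblings EdU alone. Chase in plain medium for 48 hours, fix, and count hair cells positive for both EdU and otoferlin.

Waiting until washout to add EdU can leave treated fish looking like controls. Regeneration begins when hair cells start dying, so many precursors have probably copied their DNA by then, and their daughters stay unlabeled. Evidence for this failure is limited, so check that your treated larvae clearly exceed their siblings in labeling.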